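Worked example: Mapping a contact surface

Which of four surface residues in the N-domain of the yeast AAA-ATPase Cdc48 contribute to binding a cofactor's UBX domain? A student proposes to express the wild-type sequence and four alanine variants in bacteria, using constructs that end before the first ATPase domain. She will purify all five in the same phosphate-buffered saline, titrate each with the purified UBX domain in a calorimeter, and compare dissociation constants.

The conformation and assembly of an AAA-ATPase depend on the nucleotide in its ATPase domains. For that reason, purification buffers deserve attention when intact enzymes are compared. In yeast Drg1, an N-domain variant can fail to bind substrate after nucleotide-free purification yet bind after purification with ADP, despite ATP in the assay. Such comparisons call for preparing every protein both ways.

The student's constructs, however, stop short of the ATPase domains, and the UBX partner has no nucleotide site either. There is no pocket in which ADP could linger, no nucleotide-dependent fold to protect, and no site through which carried-over ADP could act. One purification condition is sufficient.

She should dialyze the five proteins and their partner against the same saline, perform replicate titrations, subtract heats of dilution and fit the binding curves as usual. She then divides each variant's dissociation constant by that of wild type, and reports the substitutions with ratios clearly above one as weakening UBX binding to the isolated N-domain.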